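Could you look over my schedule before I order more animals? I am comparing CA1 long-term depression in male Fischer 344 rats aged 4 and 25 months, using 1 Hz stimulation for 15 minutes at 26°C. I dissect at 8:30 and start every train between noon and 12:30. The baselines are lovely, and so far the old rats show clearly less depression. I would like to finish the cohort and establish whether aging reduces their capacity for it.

Move your trains to between 1:30 and 3:30, which is 5–7 hours after dissection, and balance the times across ages. This depression takes hours to develop after slicing, and old tissue is slower. At noon, old slices may show half the adult effect or less and still catch up later, however good the baselines look.

The evidence for that window comes from a single laboratory, so first plot depression against hours since dissection and confirm that both ages have leveled off. Keep your noon data and report them separately.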